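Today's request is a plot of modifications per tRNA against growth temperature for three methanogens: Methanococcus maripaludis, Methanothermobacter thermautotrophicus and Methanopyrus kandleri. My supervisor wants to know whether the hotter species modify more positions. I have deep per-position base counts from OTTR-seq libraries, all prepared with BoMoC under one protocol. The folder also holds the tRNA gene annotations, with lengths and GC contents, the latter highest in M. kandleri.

GC content is highest in the hottest species, and that alone could produce the trend I'm looking for. Unmodified G and C often misread above 5% in this assay. A flat 5% rule would give GC-rich tRNAs more false calls, which I might mistake for thermal adaptation.

So my main count will include only **G/C sites above 10% and A/U sites above 5%**, each with adjusted p < 0.05. I can't rely on the p-values alone, even with a background for each base. Deep coverage makes the noisier unmodified positions significant, and extra libraries would share their bias.

Working one species at a time, I'll exclude precursors and compute each mature position's rate from its k non-reference reads out of n. Each reference base gets its own t, the 75th percentile of its rates. I'll then evaluate p = BetaCDF(t; k + 1, n − k + 1), adjust by Benjamini–Hochberg and apply the rate requirements. Significant positions that fall short go into a separate moderate-confidence tally.

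Shadows could inflate the totals too. I'll learn their recurring patterns near strong sites and in short repeats from already mapped tRNAs, then remove matches while preserving real pairs such as m¹I57 and m¹A58.

I have no independent error rate for these cutoffs, so I need log-scale plots by base and species, with known modifications distinguished. If background spills well over a cutoff, I'll raise it. Expected signals such as m¹G37 should survive, and I can compare doubtful sites' substitution mixes with known modifications in relatives.

Only then will I plot counts against temperature, showing the tiers separately. A trend confined to moderate-confidence G/C sites would be unconvincing. My axis will read "detected sites per tRNA", because ribose methylations, pseudouridine and dihydrouridine mostly escape this measurement.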